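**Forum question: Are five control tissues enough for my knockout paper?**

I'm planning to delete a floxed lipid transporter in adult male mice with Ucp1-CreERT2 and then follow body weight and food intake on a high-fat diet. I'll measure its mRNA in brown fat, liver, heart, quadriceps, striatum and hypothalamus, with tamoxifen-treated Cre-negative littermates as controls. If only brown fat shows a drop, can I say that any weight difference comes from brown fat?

**Best answer:** Your two brain samples leave out the choroid plexus. With this driver, the Ai9 reporter can show recombination in a small fraction of cells there, so a clean panel could miss a candidate site. Whether floxed targets are also deleted there is unsettled.

Cross your driver to Ai9, include Cre-negative and uninduced controls, and match your age, housing and tamoxifen schedule. Inspect organs broadly under a fluorescence stereomicroscope, including the plexus, and section anything positive. Name each extra site in the paper.

Since body weight is a whole-animal outcome, test your own allele too. Dissect plexus from several treated Cre-positive and Cre-negative littermates, taking it before brown fat to avoid carryover. Run genomic PCR for the recombined allele, and confirm by dilution that the assay detects less than the reporter-positive fraction.

If there is no product, report no detectable deletion and mention the reporter signal. A Cre-dependent product shows deletion. If that could explain the weight difference, use an independent driver or local deletion before crediting brown fat alone.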